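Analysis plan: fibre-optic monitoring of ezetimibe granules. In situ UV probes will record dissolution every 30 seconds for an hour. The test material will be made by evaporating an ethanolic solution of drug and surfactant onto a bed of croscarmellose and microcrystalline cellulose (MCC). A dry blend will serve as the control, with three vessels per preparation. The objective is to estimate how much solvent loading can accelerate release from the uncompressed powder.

The MCC is present during evaporation, which makes this formulation slower than its dry blend even when highly soluble and largely amorphous. The drug probably becomes enclosed in cellulose.

We will therefore add an arm of identical composition and sieve fraction, loading only the croscarmellose and introducing MCC after drying. This order doubles early release relative to joint drying.

Because findings vary among laboratories, with some drugs gaining from joint drying, we will rank all three arms at 10 and 45 minutes. Our primary estimate will compare the added arm with the dry blend.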